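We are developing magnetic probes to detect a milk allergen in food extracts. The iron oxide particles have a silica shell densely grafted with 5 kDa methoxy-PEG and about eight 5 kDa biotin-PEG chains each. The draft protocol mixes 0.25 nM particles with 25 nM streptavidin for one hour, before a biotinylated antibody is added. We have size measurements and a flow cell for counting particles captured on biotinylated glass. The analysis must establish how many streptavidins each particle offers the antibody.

Loading will be estimated from capture before antibody addition, and the main design change will be a shorter background polymer.

Counting every biotin as filled would be unsafe. A rare end group is easily hidden among packed chains of its own length, which can reduce the association constant k to about 10²–10³ M⁻¹s⁻¹. Occupancy at protein concentration C and time t is approximately 1 − exp(−kCt). The draft conditions would then fill about 1–9% of sites and leave half or more of the particles empty, possibly with no sign in the size data.

1. We will make a second coating with 3 kDa methoxy-PEG, keeping the tether length and biotin count unchanged. This is the intended production coating.
2. Both coatings will be added slowly to stirred streptavidin at 25, 250 and 2,500 nM and left for one hour.
3. Washed samples will be adjusted to one particle concentration. We will measure initial capture rates and subtract the rate of a biotin-blocked control.
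4. We will verify that capture is well below the calculated transport limit of the flow cell, since delivery-limited samples look alike regardless of loading.
5. The 3 kDa coating at the highest concentration will be the reference, provided that its rate has plateaued. Otherwise we will extend the series.
6. We will report mean loading as m = N × (rate/reference rate) and the empty fraction as exp(−m). The saturated loading N is at most eight, so using eight gives the most optimistic estimate.
7. Samples below one eighth of the reference will be examined for particles that pass without sticking. Longer incubations will show whether their sites fill slowly or remain inaccessible.

Production will use the lowest concentration on the plateau. If the original coating must stay, optimisation will begin with micromolar protein.

The calculation assumes that capture scales with protein count. The rate constants were inferred for gold, so our titration will decide how far they apply here.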